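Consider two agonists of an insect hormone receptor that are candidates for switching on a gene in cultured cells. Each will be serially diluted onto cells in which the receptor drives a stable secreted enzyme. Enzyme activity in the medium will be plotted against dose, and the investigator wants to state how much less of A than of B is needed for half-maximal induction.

A stable enzyme records everything produced so far: S(c, T) = ∫₀ᵀ v(c, t) dt, where v is the production rate at concentration c. The EC50 is the concentration giving half the maximal S, so it is a function of T. Consequently, in R(T) = EC50_B(T) / EC50_A(T), time cancels only when both EC50s change proportionally. A slower-starting agonist may break that proportionality.

One endpoint cannot test this condition. Obtain whole curves early and late, three times independently, and compare log R. If it changes, state R for each time and examine onset at equally effective doses.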